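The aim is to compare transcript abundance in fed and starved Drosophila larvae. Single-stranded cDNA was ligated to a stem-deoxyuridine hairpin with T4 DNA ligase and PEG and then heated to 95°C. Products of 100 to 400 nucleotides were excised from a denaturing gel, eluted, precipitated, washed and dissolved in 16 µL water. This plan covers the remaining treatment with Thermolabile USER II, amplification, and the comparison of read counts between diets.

Ordinarily, USER II is simply added to the sample at hand, which fails when that sample is still a heated ligase and PEG reaction. Only about a tenth of the product then opens, so a column must come first. Here, size selection and precipitation have already replaced that mixture with water, and further purification beforehand would only waste cDNA. We will therefore add 2 µL of 10× CutSmart and 2 µL of enzyme (1 U/µL) directly, digest for 15 minutes at 37°C, clean up, amplify, and compare normalized counts as usual.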